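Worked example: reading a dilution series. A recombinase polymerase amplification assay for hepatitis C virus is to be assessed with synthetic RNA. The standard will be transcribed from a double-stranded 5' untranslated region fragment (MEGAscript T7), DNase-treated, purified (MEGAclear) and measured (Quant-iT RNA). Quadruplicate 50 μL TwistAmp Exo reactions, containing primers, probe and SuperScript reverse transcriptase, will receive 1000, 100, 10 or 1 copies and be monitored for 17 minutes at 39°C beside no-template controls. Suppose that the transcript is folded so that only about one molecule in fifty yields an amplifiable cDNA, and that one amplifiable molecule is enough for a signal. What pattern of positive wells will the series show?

Let's follow the molecules from transcription to the well. We start with DNA, and any that survives DNase and the column could amplify without reverse transcription. To compete, it would have to approach one copy per fifty transcripts. But T7 typically makes hundreds of transcripts per template, and even 99% digestion then leaves roughly one DNA per ten thousand RNAs or fewer. That is at most about 0.1 copy in our top wells, too little to change the pattern.

Next, purification removes free nucleotides and most abortive transcripts, and losses there don't matter because we measure afterwards. The dye counts folded RNA too. During dilution, RNA could stick to plastic or degrade, but we would need to lose over half to shift the pattern clearly, which is unlikely with fresh dilutions in carrier.

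In the reaction, folding leaves 49 of every 50 molecules behind, so we average 20, 2, 0.2 and 0.02 amplifiable molecules per well. Poisson sampling makes the chances of a positive essentially 100%, 86%, 18% and 2%.

We therefore expect four of four positive at 1000 copies, three or four at 100, zero or one at 10, and almost always none at 1, with negative no-template controls. The 95% detection limit is about 150 copies.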